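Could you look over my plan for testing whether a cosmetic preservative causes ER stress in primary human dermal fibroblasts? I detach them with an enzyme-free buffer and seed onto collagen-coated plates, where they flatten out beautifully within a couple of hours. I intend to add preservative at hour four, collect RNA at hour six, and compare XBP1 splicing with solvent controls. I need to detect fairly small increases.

The rapid flattening catches my attention. In mouse MC3T3-E1 cells, spreading after replating is accompanied by substantial Xbp1 splicing, even without trypsin, which peaks around hour six and clears by hour 24. Something similar could mask your preservative's effect, so seed at least a day before dosing. Not every line does this, and your fibroblasts need checking. Sample untreated wells at 3, 6, 9 and 24 hours and your intended dosing time, in three independent experiments. Treat only once splicing has settled to the level in subconfluent cells undisturbed for about 48 hours.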